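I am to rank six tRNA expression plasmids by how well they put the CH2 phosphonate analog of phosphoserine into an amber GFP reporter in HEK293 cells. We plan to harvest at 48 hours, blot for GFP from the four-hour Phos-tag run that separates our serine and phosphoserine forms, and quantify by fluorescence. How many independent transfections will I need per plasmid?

Before counting replicates, I notice that the separation was tuned on two species and will be used to measure a third. Settings chosen for one pair carry no promise for a newcomer, and if they lose part of its signal, every replicate repeats the loss.

My newcomer is the analog. Its higher second pKa suggests a band between serine and phosphoserine, but on GFP it can run far above both, and long runs make it diffuse. Nobody knows why, and the evidence covers just one site. Signal would fade into the background, so I could underestimate all six plasmids and miss real differences among them.

The replicate number therefore waits for a pilot. I'll load serine, phosphoserine and analog GFP standards made in E. coli on an 8% Phos-tag gel, start at 25 mA for 100–120 minutes, and keep the shortest run that gives a compact, well-separated analog band. Serine and phosphoserine can co-migrate. I'll blot the whole resolving gel, score the high band that matches the standard and requires added analog, and size the experiment from the scatter in upper / (upper + lower).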